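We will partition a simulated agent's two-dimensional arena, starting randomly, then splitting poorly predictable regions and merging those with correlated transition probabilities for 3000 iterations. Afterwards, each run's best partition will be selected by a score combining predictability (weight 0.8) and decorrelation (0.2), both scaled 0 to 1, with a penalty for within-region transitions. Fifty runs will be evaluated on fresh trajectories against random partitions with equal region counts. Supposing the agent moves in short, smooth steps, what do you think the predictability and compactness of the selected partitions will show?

Short, smooth steps mean that nearby positions have similar futures. A localized region leads to a few neighbours, whereas a scattered region leads to many unrelated destinations. Splitting unpredictable regions should therefore break up scattered ones, while merging regions with correlated transitions should mainly join neighbours. Compactness can emerge without being scored directly.

One risk is that predictability becomes trivial, because an agent in a very large region almost always stays there. The within-region penalty opposes this, as does splitting, and comparison at equal region counts removes the advantage of simply having fewer regions. The penalty could conversely favour thin or interleaved regions, but it would have to outweigh the heavily weighted predictability term, and the merging rule offers little route to systematic interleaving. Some elongation is more likely than wholesale fragmentation.

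The weight of 0.8 could also influence the outcome. However, it only selects among partitions already produced by splitting and merging, and plays no part in generating them. To reverse the conclusion, a nearby weight would have to select qualitatively different, scattered partitions from that same history. Because local movement shapes all the candidates, modest changes should mainly alter region number and size. Rescoring saved partitions at 0.6 and 0.9 would show this cheaply.

The selected partitions should most likely be more predictable on fresh trajectories than the random partitions, and consist mainly of contiguous, fairly compact patches resembling place fields, with some irregularity near walls. Predictability will remain imperfect because a region label omits exact position and heading. The advantage should be large against random assignment of locations to regions, and smaller against random Voronoi tiles, which are already compact and may be just as round.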